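When several tree-building methods put a freshwater bacterium in one genus, it is tempting to consider it identified. Yet all may be reading the same misaligned reference sequences. Close genera differ by so few bases that a small misalignment moves a branch, and resampling cannot reveal the mistake.

Yeast assays offer similar false comfort. A lawn beside a killer strain may show no clearing, no death stain and no fall in colony counts, while its cells respond by growing longer. Each readout asks only about growth or survival. In both cases, extra measurements pass through the same blind spot.

**Worked case**

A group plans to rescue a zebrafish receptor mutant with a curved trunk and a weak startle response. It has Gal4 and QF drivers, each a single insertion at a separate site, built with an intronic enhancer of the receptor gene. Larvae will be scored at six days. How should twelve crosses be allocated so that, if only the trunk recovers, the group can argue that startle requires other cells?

Six crosses per driver would spend every replicate on designs with a common ingredient. Replication reduces scatter, but preserves any bias that the ingredient brings. Here the enhancer corresponds to the alignment, the activators to the tree methods, and additional clutches to resampling. As with the yeast, a different kind of observation is needed, or the group risks a precise underestimate of rescue.

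In Drosophila, an enhancer fragment from the studied gene can disturb a behaviour by itself, masking its rescue even as shape is restored. Whether this fish fragment does so needs testing. Assign the first four crosses, two per driver, to comparing driver-only larvae with non-carrier siblings, using normal receptor function and one driver copy. Score trunk and startle separately. Use two more to check that a driver from an unrelated locus is harmless and reaches the candidate cells. Spend the remaining six on rescue with that driver, with the receptor fragment absent, before claiming that other cells are required.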